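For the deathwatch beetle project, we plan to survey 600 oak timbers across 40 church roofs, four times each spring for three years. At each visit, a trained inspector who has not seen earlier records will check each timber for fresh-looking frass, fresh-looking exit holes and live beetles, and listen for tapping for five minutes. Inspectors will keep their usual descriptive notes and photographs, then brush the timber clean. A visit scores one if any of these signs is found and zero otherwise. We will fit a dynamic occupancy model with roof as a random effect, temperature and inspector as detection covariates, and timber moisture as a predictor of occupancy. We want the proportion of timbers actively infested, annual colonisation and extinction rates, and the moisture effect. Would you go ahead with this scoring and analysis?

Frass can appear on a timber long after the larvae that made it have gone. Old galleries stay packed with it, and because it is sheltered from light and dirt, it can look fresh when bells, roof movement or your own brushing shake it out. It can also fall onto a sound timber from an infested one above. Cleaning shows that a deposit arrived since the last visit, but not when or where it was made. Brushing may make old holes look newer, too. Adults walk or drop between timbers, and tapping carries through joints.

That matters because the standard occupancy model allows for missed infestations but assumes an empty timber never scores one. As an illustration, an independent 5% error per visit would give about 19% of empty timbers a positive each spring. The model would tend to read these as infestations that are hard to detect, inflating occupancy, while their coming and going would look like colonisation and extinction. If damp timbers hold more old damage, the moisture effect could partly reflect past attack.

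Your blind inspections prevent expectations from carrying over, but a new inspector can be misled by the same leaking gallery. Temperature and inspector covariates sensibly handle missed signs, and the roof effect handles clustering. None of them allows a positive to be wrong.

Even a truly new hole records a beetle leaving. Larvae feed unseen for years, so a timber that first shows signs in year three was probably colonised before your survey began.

Your annual rates are therefore best read as activity starting and stopping.

Would one error rate for all doubtful records be enough? Frass misleads when old galleries leak, and tapping when a neighbouring timber is infested. There is no reason for those to happen equally often, or for the signs to be equally easy to find. A shared rate risks trusting the poor signs too much and the good ones too little. Quality also varies within a sign, since a beetle caught emerging confirms its timber while a walking beetle does not.

I would keep the visits but score each sign separately, and give each its own true and false detection probabilities in your dynamic model. Use the notes and photographs to grade every record under rules fixed beforehand. An emerging beetle or a demonstrably new hole is unambiguous, with its false detection probability set to zero, and everything else stays ambiguous. The confirmed timbers then let the model tell the two rates apart. Check after the first spring that you have enough of them to support the estimates.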